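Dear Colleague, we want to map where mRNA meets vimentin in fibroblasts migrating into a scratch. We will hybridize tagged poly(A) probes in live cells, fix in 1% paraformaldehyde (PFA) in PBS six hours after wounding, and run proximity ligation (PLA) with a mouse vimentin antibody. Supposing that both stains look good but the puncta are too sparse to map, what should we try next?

Dear Colleague, notice that your preparation comes from methods for seeing one molecule, whereas your readout needs two to be detected together. Each can remain perfectly visible under conditions that suppress their combined signal, so good stains would not clear the preparation of blame.

Here the inherited step is PFA fixation, which can undercount mRNA–vimentin contacts. Crosslinks may mask epitopes or impede the reaction, although neither explanation has been tested. You could end up calling the leading edge empty when its contacts had merely gone undetected.

Your probes will have hybridized before fixation, so you are free to fix for vimentin. Try 10 minutes in methanol and then 2 minutes in acetone, conventionally undiluted at −20 °C, followed by three PBS washes. This gives more PLA signal without detectable loss of probe signal. Moving the PFA into a cytoskeletal buffer does not close the gap. Run both fixations on matched scratches, with untagged probes for each, and judge them by puncta per unit probe volume above that background, however alike the immunofluorescence looks.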